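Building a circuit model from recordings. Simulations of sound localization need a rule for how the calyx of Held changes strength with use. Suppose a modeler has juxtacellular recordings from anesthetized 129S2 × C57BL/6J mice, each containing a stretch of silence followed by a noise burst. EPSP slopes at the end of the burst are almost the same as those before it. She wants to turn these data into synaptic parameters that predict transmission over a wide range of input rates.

Assigning a fixed synaptic weight would be premature. These hybrids fire near 60 Hz without sound, so the recordings probably compare two already depressed states. With f as the fraction depleted per spike and τ as the recovery time constant, the measured ratio is approximately

Q = (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate).

Treating silence as zero input underestimates fτ, and flat responses scarcely constrain τ.

Obtain the parameters from C57BL/6J mice aged 30–60 days with confirmed hearing. Their cells below 20 Hz are the most useful, typically losing about 40% of their strength during sound. Present 400 ms broadband bursts at 80 dB SPL, and calculate Q from maximum EPSP slopes in the final 50 ms relative to baseline. Fit fτ using each cell's own two rates. Estimate recovery with second bursts after 40–1280 ms in 4 s sweeps, and include spontaneous input in the simulation.

Tonic depression is inferred from limited evidence, so check that Q actually rises with spontaneous rate. The hybrid recordings remain useful for modeling transmission failures.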